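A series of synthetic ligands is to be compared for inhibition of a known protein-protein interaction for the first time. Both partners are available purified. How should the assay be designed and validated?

I would use competition fluorescence polarization, provided one partner can be reduced to a short binding peptide. If the interface needs both intact proteins, TR-FRET with tagged partners is better. SPR or BLI competition suits strongly fluorescent compounds, at lower throughput.

Label the peptide away from its binding residues, and titrate the protein against 5 to 10 nM tracer to measure KD. A reasonable starting buffer is 25 mM HEPES at pH 7.5, 150 mM NaCl and 0.01 percent Tween 20, in black, low-binding 384-well plates. Choose a protein concentration giving 50 to 80 percent binding, since excess protein masks inhibition.

Before testing ligands, show that the unlabelled partner displaces the tracer fully and a nonbinding mutant does not. Check DMSO tolerance, read at 30, 60 and 120 minutes to establish equilibrium, and aim for a Z′ above 0.5 between bound and free controls.

Run ten-point, threefold dilutions from about 100 µM, solubility permitting, in duplicate on three days. Keep DMSO constant at 1 to 2 percent and include a reference competitor on every plate. Compare IC50 values under identical conditions, calculating Ki only with a model that accounts for protein depletion. Ligands that cover the peptide itself, such as molecular tweezers, may fail to displace a tight, preformed complex. For those, preincubate tracer with a fixed ligand concentration, titrate in protein and compare shifts in apparent KD.

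Inspect total intensity and run ligand plus tracer without protein to expose optical artefacts. Finally, confirm the best ligands against the intact proteins by an independent method. If that is a pull-down, first check with bait-free beads that the ligands do not stick to the resin, which can hide inhibition.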